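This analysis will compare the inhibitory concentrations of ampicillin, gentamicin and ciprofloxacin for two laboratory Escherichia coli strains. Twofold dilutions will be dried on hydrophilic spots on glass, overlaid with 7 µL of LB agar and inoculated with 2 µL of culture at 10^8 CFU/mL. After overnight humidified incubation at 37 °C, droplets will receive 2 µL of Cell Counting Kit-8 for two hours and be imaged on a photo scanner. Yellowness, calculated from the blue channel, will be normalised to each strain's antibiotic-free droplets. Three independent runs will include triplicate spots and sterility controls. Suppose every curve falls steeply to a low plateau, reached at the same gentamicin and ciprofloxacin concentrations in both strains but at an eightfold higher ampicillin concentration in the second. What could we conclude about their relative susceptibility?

We could conclude that the second strain is roughly eightfold less susceptible to ampicillin under these conditions, with no difference in gentamicin or ciprofloxacin susceptibility that twofold dilutions can resolve.

The inhibitory concentration will be read as the lowest one at which the signal reaches its low plateau. Such endpoints commonly vary by one dilution, so a three-dilution shift that holds across independent runs is convincing. The matching endpoints for the other two drugs also argue against a general difference in inoculum or growth.

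LB agar and unreacted reagent have some colour of their own, but this is the same at every dose and in both strains. It contributes to the height of the plateau without moving the concentration at which the curve falls. To hide an endpoint, it would have to rival the formazan signal, and the steep drops show that it does not. Any colour from bacterial mass follows growth and so points the same way as the formazan. The sterile droplets will show how much of the plateau is simply background.

We will therefore report each strain's endpoints, with ratios of about eight for ampicillin and one for the other drugs. The absolute values apply to this droplet format and inoculum, so they do not assign clinical resistance categories. The selective shift would fit greater β-lactamase activity in the second strain, although the curves alone do not identify the mechanism.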